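A processing step can go past its best point and start taking back what it gave. Think of isolating nuclei from frozen shrimp digestive gland. Thawing in buffer has already freed them, so the usual detergent has little left to release and can destroy them instead, probably through direct exposure. Ask of any routine step whether its work is already done.

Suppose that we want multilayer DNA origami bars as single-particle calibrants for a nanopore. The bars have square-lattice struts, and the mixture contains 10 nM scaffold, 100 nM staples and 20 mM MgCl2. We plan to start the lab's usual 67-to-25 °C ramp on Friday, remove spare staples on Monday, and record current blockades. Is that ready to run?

Notice that the duration comes from custom, with nothing tying it to completion. Whenever treatment outlasts the task, the product bears the rest. Our bars are the nuclei, and the remaining weekend is the detergent. Such origami can fold in one to four hours, and further warmth appears mainly to add multimers, probably because finished bars associate. We would lose calibrants and contaminate the recording with oversized blockades.

We cannot drop annealing as we would drop detergent, but we can trim it. Record light scattering while cooling from 67 °C, half an hour per degree. Keep the steps with large rises, dwell until each plateaus, and go straight to 4 °C. Without that instrument, try 15 minutes at 67 °C, then 65 to 58 °C at 30 minutes per degree, and chill. That would miss a bar that folds lower, so check a gel and images before calibrating.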